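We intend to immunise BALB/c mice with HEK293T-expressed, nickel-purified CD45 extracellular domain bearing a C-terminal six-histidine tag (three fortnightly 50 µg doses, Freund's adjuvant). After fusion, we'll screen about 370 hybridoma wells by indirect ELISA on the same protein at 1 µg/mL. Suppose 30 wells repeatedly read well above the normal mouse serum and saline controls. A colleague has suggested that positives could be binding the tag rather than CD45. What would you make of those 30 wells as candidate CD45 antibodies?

Consider what the protein presents to the mouse. It leaves the HEK293T cell as a large, glycosylated ectodomain and, assuming it is human CD45, carries hundreds of residues that differ substantially from the mouse version. Over weeks, it leaks from the adjuvant depot and reaches B cells, which encounter many foreign surfaces and one short, flexible run of histidines. That tag is also present on the ELISA plate, so an anti-tag clone would score positive, and neither control would expose it. However, six histidines are generally weakly immunogenic. To explain most of the 30 wells, they would have to outcompete the entire ectodomain. A few such wells are plausible, but a majority is unlikely.

Host proteins that accompany CD45 off the nickel resin also reach both mouse and plate. In a reasonably pure preparation, however, each contributes only a few nanograms or less to a well coated with roughly 100 ng of protein. They could explain an occasional positive, but would probably need to be conspicuous on a gel to dominate.

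The molecule's shape may also change along the way. Emulsification exposes it to an oil interface, and coating leaves it against plastic for hours, so some copies partly unfold. Antibodies to newly exposed sequences would still be CD45 antibodies, although they might fail on living cells, where folding, glycosylation and isoform determine what is accessible.

The 30 wells are therefore credible candidates, and most probably recognise CD45. They should be expanded and subcloned, with a parallel ELISA against an unrelated His-tagged protein made and purified the same way to remove the minority binding tag or contaminants. Flow cytometry on CD45-positive and CD45-negative cells will then identify those that recognise the native surface protein.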